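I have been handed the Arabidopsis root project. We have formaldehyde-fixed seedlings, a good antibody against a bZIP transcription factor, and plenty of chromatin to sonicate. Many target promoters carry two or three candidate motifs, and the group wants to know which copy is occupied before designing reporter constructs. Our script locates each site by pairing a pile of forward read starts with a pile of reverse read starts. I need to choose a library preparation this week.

What does that script need? Every fragment should span the crosslink, so that forward 5′ ends fall left of the site and reverse ends fall right. Sonicated ends provide this, so I must keep them.

On-bead tagmentation tempts me, since Tn5 might cut closer to the protein. But it puts both strands' ends on both sides, probably because cut pieces stay attached through washing. It also tends to favor longer fragments, so my positions would get worse.

I will therefore ligate. I will sonicate short, immunoprecipitate, elute, reverse crosslinks and purify. Then I will end-repair, A-tail, add adapters with T4 DNA ligase and index by PCR, removing dimers without losing short inserts. After paired-end sequencing, I will place each site at (forward mode + reverse mode)/2.

The evidence comes from a few yeast factors, so I should check a root pilot. Around strong, isolated motifs, I will subtract background and divide forward-left plus reverse-right ends by all ends. A value near 1 means clean separation, and 0.5 means complete mixing.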